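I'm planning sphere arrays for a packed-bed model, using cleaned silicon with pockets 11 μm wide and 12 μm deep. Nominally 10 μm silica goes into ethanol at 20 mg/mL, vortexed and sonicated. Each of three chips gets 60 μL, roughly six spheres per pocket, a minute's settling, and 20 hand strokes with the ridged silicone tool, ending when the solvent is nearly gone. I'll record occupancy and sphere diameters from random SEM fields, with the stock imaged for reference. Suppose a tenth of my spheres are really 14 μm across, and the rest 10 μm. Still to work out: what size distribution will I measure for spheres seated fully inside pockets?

Let's draw one pocket, 11 μm wide and 12 μm deep. A 10 μm sphere enters with 1 μm to spare and rests with its top 2 μm below the surface, leaving no room for a second to sit fully inside. A 14 μm sphere is 3 μm too wide, and neither silica nor silicon will flex that much. On a round opening it dips only about 2.7 μm, so it stands well proud and is exposed to the next stroke.

Could those large spheres block enough pockets to matter? Taking the tenth by number, we supply about 0.6 large and 5.4 small spheres per pocket. Some large ones may stay perched on the rims, but 20 strokes give plenty of chances to dislodge them. Any that remain could lower occupancy, but they cannot join the seated population. In the SEM they will overlap the opening, and a tilted view will settle any doubtful cases.

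We might also wonder whether the drying ethanol does some of the filling, since a receding meniscus can drag spheres into pockets. It may well contribute, as may settling, and that would matter if we wanted to credit the filling to rubbing. To change our size distribution, though, it would have to force a rigid 14 μm sphere through an 11 μm opening, which capillary forces cannot do.

So we should measure a single peak at 10 μm, with essentially 100% of fully seated spheres in that class and none at 14 μm. The stock images will show the 90:10 mixture, with a number mean of 10.4 μm, while the seated mean will be 10.0 μm. The pockets act as a sieve, and the large spheres will be left on top or wiped away.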